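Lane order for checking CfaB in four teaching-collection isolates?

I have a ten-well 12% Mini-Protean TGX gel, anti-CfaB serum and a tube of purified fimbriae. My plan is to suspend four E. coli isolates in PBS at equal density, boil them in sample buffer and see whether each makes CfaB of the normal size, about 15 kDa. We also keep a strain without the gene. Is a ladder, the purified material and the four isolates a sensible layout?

Add a lane of purified CfaB mixed into lysate of your negative strain, and use that as the size reference.

On these gels, CfaB in E. coli whole-cell lysate consistently runs above CfaB from purified fimbriae. With your present layout, four normal isolates would all appear to make an oversized protein. Putting the standard into lysate brings it to about the native position. The responsible component is unsettled, but a matched mixture covers cellular material, suspension buffer and total load alike.

1. Suspend the negative strain in the same PBS, at the same cell density, as the four isolates. Take most care here, because the reference has to experience the same conditions as your samples. A positive isolate will not serve, since its own CfaB would be confused with the added protein.
2. Split that suspension. To one portion, add a small volume of purified material, enough for 500 ng of CfaB in the loaded lane. Add the same volume of PBS to the other.
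3. Dilute purified CfaB in PBS alone, also for 500 ng per lane.
4. Mix every sample 1:1 with 2x Laemmli buffer and boil them all alike.
5. After the ladder, load equal volumes in this order: negative lysate, pure standard, mixed standard and the four isolates. That fills eight wells.
6. Run, transfer and probe as usual. Use the negative lane to identify background bands from the serum.
7. Compare each isolate with the mixed standard. Only an offset from that lane is a reason to look into processing or antibody specificity.

Expect the pure standard to run lowest, with the mixture and the isolates roughly level above it. Record each isolate that lines up with the mixture as making CfaB of the normal size.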